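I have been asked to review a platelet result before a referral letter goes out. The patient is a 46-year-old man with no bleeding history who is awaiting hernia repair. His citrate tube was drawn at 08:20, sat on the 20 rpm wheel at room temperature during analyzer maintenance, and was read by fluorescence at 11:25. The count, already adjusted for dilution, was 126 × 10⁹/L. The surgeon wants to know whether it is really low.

Those three hours on the wheel catch my eye. Turning citrated blood creates clumps that fluorescence cannot count as separate platelets. I should expect about 30% missing, twice the resting loss, so the familiar 10–20% would undercorrect. That gives 126 / 0.70 = 180, which is probably normal. I'll report 126, label 180 a rough estimate because people differ, and request a fresh, immediate count before referral. I'll choose EDTA, which tolerates rotation, unless his platelets clump in it. Magnesium sulfate keeps well standing, but would have fared about as badly on that wheel.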